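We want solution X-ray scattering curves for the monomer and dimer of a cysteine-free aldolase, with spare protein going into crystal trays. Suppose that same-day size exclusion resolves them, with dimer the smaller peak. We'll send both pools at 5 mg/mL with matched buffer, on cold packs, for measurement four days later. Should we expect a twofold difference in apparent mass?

Stray disulfides forming in transit would be most people's concern, but you have no cysteines. Mine is the gap between preparation and measurement, during which an unstabilised sample can keep losing its original form. Thawed brain soaking in a warm Golgi-Cox neuron stain digests itself, for instance, so fewer cells are left to see.

In your tubes the likely change is subunit exchange, which cold doesn't necessarily stop. If it occurs, the monomer will read heavy and the dimer light, giving less than a twofold difference and misleading shapes. Rerunning each pool at home after one and three days will tell you.

I'd send concentrated, unfractionated stock and separate at the beamline. A few days at 4 °C can turn a minor dimer into the main peak, so the journey may improve your supply; follow a retained sample daily to find out. Measure each peak as it elutes. Set trays immediately from separate pools too, without merging leftovers, because only one form may crystallize, and only while freshly isolated.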